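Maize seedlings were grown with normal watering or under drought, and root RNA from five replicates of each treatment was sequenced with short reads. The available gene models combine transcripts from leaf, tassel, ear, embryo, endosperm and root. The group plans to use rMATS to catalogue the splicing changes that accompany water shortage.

Verify both paths of every significant event separately before it enters the catalogue. The reason follows from how the counts arise.

A short read shows only a fragment of a transcript, so rMATS takes event templates from the annotation and assigns reads to them. Consider a cassette exon B between A and C. Inclusion needs junctions A–B and B–C, while skipping needs A–C. Suppose only tassels make A–B–C, but roots make A–C and a transcript that ends in B. If drought raises the latter, its A–B reads can count as inclusion, although B–C never occurs in roots.

Such borrowing is a likely but untested explanation for false calls. It would produce a real change in counts, so tightening the P cutoff cannot be relied on to remove it. Extra templates also capture real events, so the list can grow substantially, with both kinds, from identical reads. This suggests five steps.

1. Using one set of alignments, run the full annotation and a version limited to isoforms supported in either treatment. Prune cautiously, because omitting real isoforms loses real events.
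2. Pair the events by coordinates, allowing the paths to exchange labels, and flag those unique to the full annotation.
3. Check that each whole path fits a transcript present in roots, using long reads or independent root evidence. Otherwise, demand split reads on A–B, B–C and A–C individually, since summed inclusion counts can hide an empty junction. Pool treatments so that complete switches survive, and keep flagged calls that pass.
4. For each annotation, divide unsupported significant calls by all significant calls, and repeat at several minimum read counts.
5. Confirm the important events by RT-PCR.

The evidence comes from a few synthetic genes, and these checks have not been validated as a filter, so measure the size of the problem in your own roots.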